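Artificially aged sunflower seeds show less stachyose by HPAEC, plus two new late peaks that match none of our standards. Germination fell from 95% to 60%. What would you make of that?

My best guess is that some stachyose was hydrolyzed during the warm, humid treatment, and the new peaks are related sugar products. The loss fits deterioration, but doesn't show that it caused the lower germination. I'd consider these sources for the peaks, in this order:

- Enzymes may have transferred sugars as well as releasing them, making larger or differently linked oligosaccharides. Digest separate aliquots with alpha-galactosidase and invertase, using stachyose as a positive control. Sensitivity to both suggests raffinose family relatives.
- Acidic compounds, such as pectin fragments or sugar phosphates, may have been released as cells deteriorated. These elute late even when small, and become my first choice if your peaks need substantial acetate. Try phosphatase and pectinase, with galacturonic acid and glucose 6-phosphate standards.
- Reducing sugars may have formed Maillard products, or proteolysis released peptides, both of which can register on the detector. Removal by hydrogen-form cation exchange resin would point this way.

Start with the chromatograms you have. More galactose, raffinose or sucrose supports galactosidase action, whereas fructose with manninotriose suggests cleavage at the other end. Missing monosaccharides prove little, because moist seeds can consume them. Spike in verbascose if it wasn't among your standards, then do the digests with enzyme-only blanks, since commercial preparations often contain sugars.

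I'd also re-extract both lots in 80% ethanol at 80 °C, with an internal standard, and express the results per seed and per dry mass. If the peaks vanish, they probably formed during extraction. If they persist and resist the digests, collect them through a desalter for MS, or run the extract by graphitic carbon LC-MS in both polarities.

For the next aging run, sample four or five times, recording moisture and germination, and separate embryonic axes from cotyledons. Peaks that appear in the axis before germination falls are much more interesting than peaks that merely track the proportion of dead seeds.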